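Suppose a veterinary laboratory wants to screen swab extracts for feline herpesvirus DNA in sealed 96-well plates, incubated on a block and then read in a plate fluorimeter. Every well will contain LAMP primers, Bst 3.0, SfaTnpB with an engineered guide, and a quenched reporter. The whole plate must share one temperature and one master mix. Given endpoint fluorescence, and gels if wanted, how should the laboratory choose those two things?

Begin with what produces the light. Polymerase copies the target, the target activates the nuclease, and the nuclease cuts the reporter. While reporter remains plentiful, we can write:

signal above background ≈ constant × average amount of activated nuclease × cutting rate per enzyme × time.

A gel displays surviving DNA, which is none of these factors. Abundant product cannot compensate for a cutting rate near zero. Indeed, wells with full-strength primers and polymerase amplify at 54–65 °C and remain unlit. Conversely, cooler wells can be bright without a ladder, most plausibly because little DNA is needed for activation, though the nuclease could also be consuming the product.

Now consider the cutting rate. SfaTnpB alone stays active to about 55 °C, but primers and polymerase in combination inhibit it. Added heat stress is the likeliest source of much of the failure at 60 °C and higher. The failure near 54 °C could reflect either excess amplicon or a fragile nuclease–guide complex.

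It follows that neither enzyme's individual range can fix the setting. The quantity to maximise is the complete mixture's signal, which is best at 46–48 °C in a diluted formulation. Any scan should extend to 44 °C in case the peak sits lower.

Composition involves a similar compromise. The ordinary primer share is 2.5/25, or 10%. Using 1.0–1.5 μl in 35 μl gives about 3–4%, and well below that the signal declines.

Each 35 μl well thus receives 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4, 2.5 μl 10× FastDigest Buffer, 250 nM SfaTnpB, 750 nM guide and 250 nM reporter. Assess it by fluorescence across blanks and serial dilutions, anticipating a few copies per microlitre, then against related non-targets and qPCR.

Set the block to 48 °C for 40 minutes, followed by 80 °C for 5 minutes.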